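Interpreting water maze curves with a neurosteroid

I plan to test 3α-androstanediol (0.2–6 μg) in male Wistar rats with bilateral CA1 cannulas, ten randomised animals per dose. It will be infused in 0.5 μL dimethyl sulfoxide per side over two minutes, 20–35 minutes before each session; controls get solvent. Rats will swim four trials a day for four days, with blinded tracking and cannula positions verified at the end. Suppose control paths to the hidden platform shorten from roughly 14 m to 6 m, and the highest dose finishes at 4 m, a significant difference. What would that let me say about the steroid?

My first thought is about the baseline. Cannulas injure some CA1 tissue, and repeated dimethyl sulfoxide is not inert, so the controls might learn less well than untouched rats. But every group gets the same surgery and solvent, so that burden cannot by itself create the difference. For it to change the reading, it would have to cause a substantial deficit that the steroid then relieves. Controls that shorten their paths from 14 m to 6 m are clearly learning, and these are small, slow infusions. I can't exclude a mild deficit, but I see no reason to make rescue from injury the main explanation.

Next I wonder whether a shorter path means better spatial memory. Distance is largely insensitive to swimming speed, so faster swimming is a poor explanation. However, this steroid enhances GABA-A receptor activity and can reduce anxiety, and the rats are always tested under its influence. Leaving the wall sooner or searching more efficiently could plausibly save 2 m. That would still be a real drug effect, but it limits which process I can name. The existing tracks would show whether wall-hugging differed, or whether the advantage was already there on the very first trial, before anything could be learned.

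I would conclude that the highest dose, infused into CA1 before training, improved hidden-platform performance relative to solvent, shortening final paths by about a third. That is consistent with facilitated spatial acquisition, especially if the groups start together and the intermediate doses follow a trend. The solvent group is the right comparison for that claim. To claim better lasting memory for the location, I would add a drug-free probe trial, and these curves alone would not identify the receptor responsible.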